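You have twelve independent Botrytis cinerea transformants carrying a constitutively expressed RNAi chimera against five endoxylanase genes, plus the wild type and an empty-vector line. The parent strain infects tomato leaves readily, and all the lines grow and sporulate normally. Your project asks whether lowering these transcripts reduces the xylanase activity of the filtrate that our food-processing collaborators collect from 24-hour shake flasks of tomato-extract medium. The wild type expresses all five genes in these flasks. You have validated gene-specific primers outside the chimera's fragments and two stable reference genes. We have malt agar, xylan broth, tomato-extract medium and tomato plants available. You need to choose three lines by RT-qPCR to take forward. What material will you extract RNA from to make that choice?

Start with what the chosen lines have to do. They must carry less of five transcripts while producing the filtrate your collaborators collect, which comes from 24-hour shake flasks of tomato-extract medium. Knockdown can only be measured where the targets are expressed, and you already know that the wild type expresses all five in those flasks.

Now consider whether another material would serve better. Malt agar is convenient, and the chimera is constitutive, so it should be made there too. But the xylanase genes may be barely expressed on a sugar-rich medium, leaving you to compare one faint signal with another.

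Xylan broth would probably give strong signals. However, strong induction could change both the balance among the five transcripts and the fraction that silencing removes, so the best lines in xylan need not be the best in tomato extract. You have no lack of expression to remedy anyway.

Infected leaves are tempting because this fungus is a pathogen, but your question is not about infection. Leaves would add plant RNA and uneven lesion development without bringing you any closer to the filtrate.

Could the flasks themselves mislead? Sickly transformants might reach a different growth stage by 24 hours, but these lines grow normally. The chimera's own RNA might be mistaken for its targets, but your primers lie outside its fragments, and stable reference genes take care of differences in input. Enzyme secreted earlier will contribute to the final activity, yet constitutive silencing should act throughout the culture, so I see no need for a time course.

I would therefore extract RNA from mycelium harvested at 24 hours from tomato-extract shake flasks, grown just as your collaborators grow them. Use three independent flasks per line with matched spore inocula, including the wild type and the empty-vector line, and take forward the three transformants with the strongest consistent reduction across the five genes. I am confident that this is the right material, although whether lower transcripts mean lower activity remains for your experiment to show.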